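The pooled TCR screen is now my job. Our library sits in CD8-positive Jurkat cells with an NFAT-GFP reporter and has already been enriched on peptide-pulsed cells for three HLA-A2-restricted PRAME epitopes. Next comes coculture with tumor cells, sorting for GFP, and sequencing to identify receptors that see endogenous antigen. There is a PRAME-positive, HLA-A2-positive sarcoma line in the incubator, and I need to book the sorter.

The natural first move is one sort against the sarcoma, discarding whatever stays dark. But if that line displays one epitope sparsely, I could lose every receptor against it while hits against the others make the screen look successful. A reporter depends on presentation just as a killing assay does.

So I will book parallel sorts against the sarcoma, the sarcoma overexpressing full-length PRAME, and an unrelated HLA-A2-positive line given the same construct. I will include PRAME-negative versions of both backgrounds and freeze some unsorted library.

For each epitope, I will trust absence from the GFP-positive fraction only on targets that specifically enrich another receptor against that epitope. Clones enriched without PRAME are out. Hits go into primary T cells for testing on unmodified tumor cells.

This worry rests on limited experience with HBV S172, and the roles of antigen level, avidity and background remain uncertain. If my sorts disagree, I will titrate PRAME in one line, then compare both at similar PRAME and HLA levels.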